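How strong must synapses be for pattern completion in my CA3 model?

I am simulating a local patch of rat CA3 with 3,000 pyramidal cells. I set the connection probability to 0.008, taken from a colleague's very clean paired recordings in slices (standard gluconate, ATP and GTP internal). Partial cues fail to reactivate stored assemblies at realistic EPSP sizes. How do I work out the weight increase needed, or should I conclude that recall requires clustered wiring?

Revisit the 0.008 before touching the weights, because either conclusion depends on it. It is the fraction of connections detected with that solution. Patching can conceal CA3 recurrent synapses even when recordings look flawless, perhaps through ATP and GTP leaking from incoming electrodes. Nucleotide-free patching and voltage imaging put local connectivity nearer 4–5%.

Inputs per cell equal p × (N − 1). You currently have about 24, whereas p = 0.05 gives about 150. Tuning weights to cover that gap could inflate them roughly sixfold.

Set p to 0.05 per ordered pair, treating it as a probable underestimate, and rerun recall with realistic EPSPs. Then sweep from 0.01 to 0.15. The upper end reflects anatomical contacts, not all of which are synapses. Report the range over which recall works, and argue for clustering only if failure persists across it.

The evidence for masking is narrow, so do not carry this value to other circuits. Your colleague can check it by interleaving matched slices with and without both nucleotides, testing about 500 directions each and comparing the rates.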